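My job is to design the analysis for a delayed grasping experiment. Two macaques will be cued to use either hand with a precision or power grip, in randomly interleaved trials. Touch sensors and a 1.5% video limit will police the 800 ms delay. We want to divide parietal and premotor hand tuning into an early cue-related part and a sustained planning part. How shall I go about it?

Electrode drift would be most colleagues' first concern, but interleaving keeps it from lining up with the instruction.

Both of my proposed categories, however, presuppose that a third source has been removed, when it has only been bounded. A bounded nuisance can remain well correlated with the experimental variable. Any method that divides up a signal by that variable will then assign the nuisance to it as well.

So if a monkey minutely shifts the hand it's been told to use, the associated commands and sensations could emerge as a tidy early hand component. I'd label it cue-related and exaggerate how strongly these areas respond to the instruction itself. Movement is only a suggested source of such transients, but their shape won't let me rule it out.

Behaviour comes first, then, because a trial can pass at 1.5% and still hold a movement that identifies the instruction. I'll store luminance and centroid position for each hand and take references before the cue, since a later reference could swallow an early twitch. Keeping the animals separate and using accepted trials, I'll predict hand from cue and delay motion by cross-validated linear discriminant analysis, with shuffled labels as the benchmark. I'll repeat this for grip, then lay each hand's traces beside the neural time courses.

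Where motion is predictive, I'll mark the tuning as possibly movement-related. I'll interpret the early component as cue-related, or the sustained one as planning, only if it's present in a monkey whose motion is at chance.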